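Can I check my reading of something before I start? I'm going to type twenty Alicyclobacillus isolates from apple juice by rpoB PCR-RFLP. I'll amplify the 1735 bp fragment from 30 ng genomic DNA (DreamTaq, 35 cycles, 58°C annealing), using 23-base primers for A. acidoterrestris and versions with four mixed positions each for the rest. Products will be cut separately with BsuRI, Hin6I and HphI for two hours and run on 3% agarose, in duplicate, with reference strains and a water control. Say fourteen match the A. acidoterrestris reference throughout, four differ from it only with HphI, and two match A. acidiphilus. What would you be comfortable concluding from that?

My first thought is whether using two primer versions could create the groups, since degenerate primers can bind in the wrong places. But four mixed positions in 23 bases is mild degeneracy, only sixteen variants if each is a two-base mix, and you're annealing at 58°C on DNA from pure isolates. A wrong product would have to be about 1735 bp and then reproduce a reference strain's fragments with two or three separate enzymes. That isn't plausible. The primers themselves only alter the very ends of the product, so they can't rearrange the internal sites either.

Then there are the four that differ with HphI. Their BsuRI and Hin6I patterns tie them to A. acidoterrestris, and a single base change is enough to gain or lose an HphI site. With duplicates agreeing, the reference cutting properly alongside them and the fragments adding up to about the amplicon length, I'd read that as ordinary variation within the species.

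So, with a clean water control, I'd be comfortable calling eighteen isolates A. acidoterrestris, in two rpoB RFLP types: fourteen of the reference type and four of an HphI variant. The other two I'd assign to A. acidiphilus. Sharing a pattern doesn't make isolates the same strain, but at the level of species and rpoB type, your collection is 90% A. acidoterrestris and falls into three groups.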